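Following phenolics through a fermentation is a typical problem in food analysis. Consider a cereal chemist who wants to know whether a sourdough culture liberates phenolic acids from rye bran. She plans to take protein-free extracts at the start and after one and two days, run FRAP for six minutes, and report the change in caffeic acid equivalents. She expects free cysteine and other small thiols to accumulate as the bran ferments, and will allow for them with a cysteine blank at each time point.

A rising FRAP signal in this experiment need not mean that phenolics have been released. Phenols and small thiols together produce much more color than their separate readings predict, conceivably through thiol addition to quinones followed by redox cycling. In model solutions, a thiol at twice the phenol's molar concentration approximately doubles the response, and an extreme pairing raises it almost fivefold. The thiol can be nearly invisible when assayed alone, so subtracting its blank removes little of the error.

Bran extract is more complex than a model solution, and both the inflation and its correction must be judged in the extract itself. For each sampling time, prepare three reactions containing extract, cysteine, and extract plus cysteine. Use the expected thiol level, or about 6 µM final, and hold each component's final concentration constant. With reagent blanks subtracted, calculate:

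Excess (%) = 100 × [mixture reading ÷ (extract reading + cysteine reading) − 1]

A value above about 10% disqualifies unmasked FRAP for these samples.

To measure the phenolics, determine free thiol in each extract and add 2.5 moles of mercury(II) acetate per mole before introducing the FRAP reagent. Bound thiol no longer inflates the signal, and model mixtures return to within about 10% of the phenol alone. The dose must follow the thiol as fermentation proceeds. Half an equivalent leaves some interference, whereas more than 2.5 produces turbidity. Then repeat the three reactions with masking, allowing for the added cysteine, to confirm that the excess has gone. Mercury salts are highly toxic, and every treated solution is hazardous waste.

When the aim is total antioxidant capacity, CUPRAC is preferable, being additive within 5% for prepared phenol and small-thiol mixtures. Add 2 mL of extract to 1 mL each of 10 mM copper(II) chloride, 7.5 mM neocuproine and 1 M ammonium acetate, wait 30 minutes, and read at 450 nm.

That total, however, would rise with the thiols even if no phenolics were freed. The chemist should therefore spike her extracts first and, if any fail, follow the whole fermentation by masked FRAP.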